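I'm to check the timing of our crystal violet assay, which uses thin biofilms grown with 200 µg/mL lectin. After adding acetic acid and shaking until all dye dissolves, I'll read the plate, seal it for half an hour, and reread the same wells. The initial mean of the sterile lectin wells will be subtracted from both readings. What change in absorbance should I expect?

A cell-free blank is standing in for the background of a culture, which gives me pause. Protein can stain more without bacteria than with them, probably through a coating on the plastic. Subtract that from treated cultures, and a smaller blank from controls, and inhibition can appear from nowhere.

To distort a difference, though, the error has to fall unequally on its two sides. I am comparing each well with itself and taking the same number from both readings. The blank may well be too large, and could even make both values negative, but it cancels exactly.

With the dye already dissolved and evaporation prevented, I expect little or no change. I'll use the planned subtraction, calculate later minus earlier for each well, and report the mean shift in absorbance units.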